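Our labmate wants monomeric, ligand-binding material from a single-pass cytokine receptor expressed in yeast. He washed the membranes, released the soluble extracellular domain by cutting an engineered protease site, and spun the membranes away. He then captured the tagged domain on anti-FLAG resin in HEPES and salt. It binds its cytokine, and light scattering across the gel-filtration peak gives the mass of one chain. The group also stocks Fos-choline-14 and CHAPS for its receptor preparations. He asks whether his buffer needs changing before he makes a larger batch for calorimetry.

The buffer can stay as it is. The deciding detail is the protease step, which left the membrane-spanning segment behind in the pellet. What he purified is a water-soluble domain.

Balancing those two detergents becomes an issue when a receptor's transmembrane region must be taken out of the bilayer and no single detergent leaves it both dispersed and functional. Fos-choline-14 may separate the molecules but destroy binding, whereas CHAPS may preserve binding but leave them clustered. In that situation, a little CHAPS with an equal or greater weight of Fos-choline-14 is worth trying.

His protein has no transmembrane surface for a micelle to cover and no surrounding lipid to dissolve. The measured mass and the cytokine binding already show that it behaves as intended. Adding Fos-choline-14 would only risk unfolding it.

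He should repeat the preparation at the larger scale, pool the same peak and measure its concentration. Before calorimetry, he should dialyze the domain and the cytokine against the same batch of buffer, so that mismatched solutions do not contribute heat.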